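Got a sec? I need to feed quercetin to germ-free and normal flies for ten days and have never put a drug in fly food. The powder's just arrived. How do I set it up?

Dissolve it in DMSO and stir it into cooled, molten food. Without a dose to match, I'd pilot 50, 100 and 250 µM. Keep DMSO at 0.25% or less in both groups, because germ-free flies can die at solvent levels that normal flies tolerate.

1. Make a 100 mM stock, which is 30.2 mg/mL for anhydrous quercetin or 33.8 mg/mL for the dihydrate. Once fully dissolved, sterilize through a 0.2 µm PTFE filter and freeze aliquots in the dark at −20°C.
2. Autoclave the food and cool it to about 55°C. Use this batch for both fly groups so their diets match.
3. In a biosafety cabinet, add 50, 100 or 250 µL stock per 100 mL food, topping each addition up to 250 µL with sterile DMSO. Give each fly group a matching 0.25% DMSO control and plain food.
4. Mix thoroughly, since quercetin precipitates readily, and pour about 5 mL per sterile vial. Store dark at 4°C for up to a week.
5. Set up five vials per condition, each with 20 flies of one sex, aged three to five days.
6. Keep at 25°C, flip aseptically every two days and count deaths. Plate germ-free fly homogenates on MRS at the start and end.

Check intake in spare flies using blue food dye, since avoiding the food can mimic a drug effect. Even 0.25% DMSO may not be harmless, so if pilot survival is worse than on plain food, lower it to 0.1% for both groups and drop the top dose. Ethanol also works, but dissolves much less quercetin.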